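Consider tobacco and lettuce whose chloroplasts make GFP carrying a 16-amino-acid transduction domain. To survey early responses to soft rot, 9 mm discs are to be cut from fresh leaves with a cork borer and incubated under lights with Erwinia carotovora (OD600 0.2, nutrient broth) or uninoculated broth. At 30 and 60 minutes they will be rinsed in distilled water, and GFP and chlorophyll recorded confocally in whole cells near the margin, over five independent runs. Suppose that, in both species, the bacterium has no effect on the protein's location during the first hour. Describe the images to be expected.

I first need to know whether anything besides the bacterium could move GFP within an hour. The protein is about 30 kDa and is made in the stroma, behind an inner envelope that retains even small metabolites. A transduction domain might help it cross membranes, but visible redistribution would need a substantial share to escape. Since the leaf has been accumulating it in chloroplasts for days, leakage over one more hour should be negligible.

Cutting is the more serious candidate, because ruptured chloroplasts lose GFP within seconds. Mesophyll cells are roughly 30 to 100 μm across, so I estimate a damaged rim of 0.1 to 0.2 mm, under a tenth of the disc's area. To mislead me, damage would have to release GFP in the whole cells behind that rim. Wound signals will reach them, but signalling rarely means envelope rupture. Spilled GFP, from a microlitre or so of tissue, is diluted perhaps a thousandfold per millilitre of broth and then rinsed away, leaving little for uptake.

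Could the rinse burst the plastids? Water enters quickly, but cell walls limit swelling, and the chloroplasts remain bathed in cytosol.

I therefore expect matching images for inoculated and control discs, in both species and at both times. Green GFP will coincide with red chlorophyll in discrete chloroplasts about 5 μm across, lining the cell periphery and appearing yellowish when merged. Cytosol, nuclei and vacuoles will be essentially dark. Occasional green stromules, and smeared or lost GFP in cut cells, will appear equally in both treatments.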